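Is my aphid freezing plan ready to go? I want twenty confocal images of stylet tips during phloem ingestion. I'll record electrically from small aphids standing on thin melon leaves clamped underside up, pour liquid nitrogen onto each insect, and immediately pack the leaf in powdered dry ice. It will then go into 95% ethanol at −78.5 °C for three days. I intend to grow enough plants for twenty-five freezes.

**Best answer**

Many people would ask about thawing during transfer, but your dry ice and chilled ethanol cover that.

Think instead about running liquid over something that is barely holding on. Flow exerts drag, and drag can shift the very object whose location you want. Something similar is suspected on printed gene-delivery arrays, where rinsing at seeding can contaminate neighbouring spots, possibly by moving vector or loosely settled cells.

Your loose object is the aphid. Nitrogen landing on it tends to wash it off and yank out the stylets, so you would have good recordings with little to show which cells they came from.

Before starting, rearrange things so that the aphid hangs under the leaf and the nitrogen hits the opposite face. Use a holder that turns leaf and wire together, and if you turn it during feeding, check that the waveform carries on. Grow more plants as well. With the blade protecting the insect, you should still expect just a third to a half of freezes to retain stylets, so twenty images need at least 40 to 60 attempts before dissection losses.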